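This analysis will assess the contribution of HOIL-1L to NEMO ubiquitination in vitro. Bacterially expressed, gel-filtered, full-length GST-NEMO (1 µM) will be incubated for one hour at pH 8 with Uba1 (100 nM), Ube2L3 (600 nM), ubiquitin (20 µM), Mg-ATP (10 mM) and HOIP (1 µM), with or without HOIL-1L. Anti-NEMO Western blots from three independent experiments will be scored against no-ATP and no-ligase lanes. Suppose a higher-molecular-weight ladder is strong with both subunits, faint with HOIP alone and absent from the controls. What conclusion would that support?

Uba1 uses ATP to activate ubiquitin and passes it to Ube2L3, which loads the catalytic cysteine of HOIP. HOIP then transfers it to a substrate or a growing chain. Full-length HOIP is largely autoinhibited, and binding of HOIL-1L releases its activity. Each ubiquitin adds about 8.5 kDa, so covalent modification appears as a ladder above GST-NEMO. Free chains and ubiquitinated ligase will not be detected by the anti-NEMO antibody.

The antibody would also detect fusion protein carrying ubiquitin on GST. For that to overturn the reading, the increase with HOIL-1L would have to fall almost entirely on the tag while sparing NEMO. This is unlikely, because HOIP binds NEMO directly, NEMO is a natural substrate of this ligase, and the full-length protein retains its usual acceptor lysines. Some modification of GST could add to the signal, but the same fusion is present in both reactions, and the comparison does not depend on assigning individual attachment sites.

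We will score the signal above the unmodified band in each lane, using matched, unsaturated exposures and comparing conditions within each of the three experiments. Absence of the ladder without ATP or ligase will show that it is an enzymatic product, ruling out aggregates or cross-reacting material in the substrate preparation. The faint ladder with HOIP alone will be read as low basal activity.

A consistently strong ladder with both subunits will support the conclusion that HOIL-1L markedly stimulates HOIP-dependent ubiquitination of NEMO in vitro and is needed for efficient modification under these conditions. Because the components are purified, it will also show that the two subunits, with E1 and E2, are sufficient without SHARPIN or other cellular factors. The conclusion covers the overall contribution of HOIL-1L, which could come through activating HOIP, helping attach the first ubiquitin, or both.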